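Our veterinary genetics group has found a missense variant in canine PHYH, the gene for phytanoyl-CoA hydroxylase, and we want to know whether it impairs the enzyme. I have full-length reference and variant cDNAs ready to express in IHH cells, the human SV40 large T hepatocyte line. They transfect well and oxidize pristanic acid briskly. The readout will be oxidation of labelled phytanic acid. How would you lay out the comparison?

Choose another host first. The hydroxylase reaches peroxisomes through the PTS2 receptor PEX7, which IHH lacks, so both constructs could look inactive. Pristanic acid oxidation does not test that route.

Use HepG2 or control skin fibroblasts, ideally with endogenous PHYH knocked out to remove background. Confirm that thiolase, another PTS2 protein, forms puncta overlapping catalase. Then compare empty vector, reference and variant in pmol per hour per mg protein, checking expression by immunoblot. Interpret the variant only if the reference construct clearly raises α-oxidation above empty vector.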